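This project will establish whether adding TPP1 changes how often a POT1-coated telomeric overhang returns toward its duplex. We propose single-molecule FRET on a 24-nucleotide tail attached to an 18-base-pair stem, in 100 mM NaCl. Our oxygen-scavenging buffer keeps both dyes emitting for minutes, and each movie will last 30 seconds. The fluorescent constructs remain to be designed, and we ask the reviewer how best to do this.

Bleaching is the usual objection to counting rare events, but your dyes comfortably outlast your movies.

The harder problem is that you must position a proximity sensor without knowing where the moving part arrives. When the response falls steeply with distance, a sensor slightly off target makes a large movement look like a small one. In this project the sensor is the acceptor, and the arriving part is the tail's tip. An acceptor at the junction, the natural first choice, would tend to undercount returns. Both complexes might appear largely immobile, and a real effect of TPP1 could be lost.

A tip that stays at low FRET with the junction may still be looping to another part of the stem. With a Förster radius near 5.4 nm, just 2 nm separates efficiencies of 0.4 and 0.9. I recommend fixing the donor at the tip and comparing acceptors approximately zero, four and eight base pairs into the duplex, both with and without TPP1. The deepest need not be best. Establish bare and bound baselines for each, read individual traces at 100 ms or faster, and count returns with the placement giving the broadest reproducible swings.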